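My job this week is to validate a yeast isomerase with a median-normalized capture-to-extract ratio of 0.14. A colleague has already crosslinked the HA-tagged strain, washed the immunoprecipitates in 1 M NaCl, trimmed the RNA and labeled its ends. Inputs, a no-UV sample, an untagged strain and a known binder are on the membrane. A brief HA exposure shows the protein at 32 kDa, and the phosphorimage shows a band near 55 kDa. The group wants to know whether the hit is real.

A ratio of 0.14 averages over all copies, so it could hide a few that bind well. Looking only at 32 kDa would miss them if they migrate differently.

I need a much longer HA exposure to see whether anything underlies the 55 kDa label, with neither signal in the untagged lane. If an unlabeled HA band is there without UV, attached RNA does not explain the shift. If it appears only after UV, I will titrate RNase and consider a crosslinked partner.

I will divide each species' background-subtracted counts by its own unsaturated HA signal. Were the upper form a twentieth of the recovered protein, using total HA would understate its labeling twentyfold. Its cellular share must come from the input.

The no-UV lane cannot prove that the form predates lysis. Cleavage is less likely for a slower band, but I will check lysate incubation and protease inhibitors before reporting a subpopulation. Precedent for this pattern is thin, so I would follow up with denaturing repurification and mass spectrometry. The main band may also hold RNA that labels inefficiently.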